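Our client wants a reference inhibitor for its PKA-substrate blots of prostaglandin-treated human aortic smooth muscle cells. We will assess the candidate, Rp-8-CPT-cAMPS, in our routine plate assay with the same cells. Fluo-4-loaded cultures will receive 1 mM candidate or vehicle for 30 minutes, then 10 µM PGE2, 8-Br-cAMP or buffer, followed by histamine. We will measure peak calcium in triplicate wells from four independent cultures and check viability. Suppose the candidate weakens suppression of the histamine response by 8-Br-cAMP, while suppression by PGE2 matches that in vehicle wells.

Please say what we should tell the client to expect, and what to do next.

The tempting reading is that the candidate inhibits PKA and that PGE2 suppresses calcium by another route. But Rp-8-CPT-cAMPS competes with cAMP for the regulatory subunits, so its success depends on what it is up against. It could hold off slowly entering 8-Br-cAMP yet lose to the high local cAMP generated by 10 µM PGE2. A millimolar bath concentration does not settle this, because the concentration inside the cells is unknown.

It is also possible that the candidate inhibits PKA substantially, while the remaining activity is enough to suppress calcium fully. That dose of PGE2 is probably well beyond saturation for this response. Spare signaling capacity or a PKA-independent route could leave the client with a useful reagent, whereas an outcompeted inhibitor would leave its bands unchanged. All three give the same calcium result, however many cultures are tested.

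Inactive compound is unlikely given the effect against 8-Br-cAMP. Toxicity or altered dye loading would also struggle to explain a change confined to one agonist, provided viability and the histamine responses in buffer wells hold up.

The forecast therefore turns on whether the two readouts need the same amount of PKA activity. There is no reason they should. Calcium suppression at a saturating dose may need only a small fraction of the kinase, whereas a lysate blot sums many substrates throughout the cell. The candidate evidently acts in these cells, and competition is graded. For every band to stay unchanged, it would have to lose almost everywhere, while calcium suppression could survive on one sufficiently active pool.

I would tell the client to expect a partial reduction of PGE2-induced bands, although the calcium data cannot establish that or give its size. Next, run their blot after the same pretreatment with candidate or vehicle, using buffer, 8-Br-cAMP and a PGE2 series that includes their working dose. Compare the increase over basal with and without inhibitor across independent cultures. A reproducible partial fall counts as real inhibition, and we should judge the candidate on that measurement.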